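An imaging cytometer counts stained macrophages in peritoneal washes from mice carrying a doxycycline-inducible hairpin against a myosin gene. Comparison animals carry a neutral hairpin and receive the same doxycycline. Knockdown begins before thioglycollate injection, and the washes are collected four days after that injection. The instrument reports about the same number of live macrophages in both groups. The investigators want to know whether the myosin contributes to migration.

A standing cell count depends on both entry and loss. With influx I and per-cell loss rate k, dN/dt = I − kN, giving N = I/k at steady state. Multiplying both rates by the same factor leaves N untouched, so equal counts can conceal poor movement. This simplified explanation remains unproven, but it suggests a test.

Suppose a stimulus adds a loss rate e for a time t too brief for much replacement. Then R = stimulated count / vehicle count ≈ exp(−et), and starting abundance cancels. Consequently, Q = knockdown R / control R exceeds 1 when knockdown cells leave more slowly.

To measure this, randomize each group on day 4 to four hours of intraperitoneal lipopolysaccharide (1.25 µg in 250 µL) or PBS. Control counts must clearly fall. The group-by-treatment interaction on natural-log counts estimates ln Q.

Because e includes adhesion and death, always add transwells using lipopolysaccharide-free cells, comparing basal and MCP-1-driven crossing separately. Infer altered migration when Q's interval excludes 1 and transwells corroborate it. Infer normality only when both assays' intervals meet predefined equivalence margins.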